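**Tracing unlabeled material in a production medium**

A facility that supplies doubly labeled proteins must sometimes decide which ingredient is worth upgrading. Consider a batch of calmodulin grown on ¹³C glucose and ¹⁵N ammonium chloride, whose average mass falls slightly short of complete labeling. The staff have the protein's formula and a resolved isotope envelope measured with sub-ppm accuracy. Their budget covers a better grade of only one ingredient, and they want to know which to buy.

A quick fit can blame the wrong ingredient. Shortfalls in carbon and nitrogen labeling give very similar envelopes, told apart mainly by a 6.3 mDa difference between their isotope shifts. MATLAB's isotopicdist, with only its abundances raised to nearly 100%, can displace protein peaks by upward of 15 ppm. An analyst who attributes this to the spectrometer and relaxes the tolerance discards the distinguishing information. The displacement has not been widely characterized, so verify your own software as follows instead of subtracting a constant.

First, choose a direct centroid calculator such as emass or js-emass. These merge atomic distributions one after another. Pairs with masses m₁ and m₂ and probabilities p and q contribute to each nominal mass, whose abundance is P = Σpq and whose centroid is Σpq(m₁ + m₂)/P.

Second, add 1.0033548 Da for every carbon and 0.9970349 Da for every nitrogen to the unlabeled monoisotopic mass. A simulation of complete labeling should reproduce this well within 1 ppm. At the working enrichment, confirm that the pattern's mean equals the summed abundance-weighted atomic masses, and then overlay the measurement.

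Third, evaluate a grid of both enrichments, finishing with steps of 0.1 percentage point. Normalize the tallest peak of each pattern to 100, accept matches within 1 ppm, and set the observed intensity to zero wherever a simulated peak lacks a partner. Minimize RMSE = √mean[(simulated − observed)²]. Where 1 ppm is unattainable, establish one enrichment separately and fit the other.

Fourth, plot the RMSE surface. Look for a compact well below roughly 10, and distrust boundary minima and weak signals. An envelope that is too broad, or has an excess low-mass tail, suggests mixed enrichment levels and warrants reporting a range.

Finally, multiply each element's unlabeled fraction by its atom count. The larger product identifies the element contributing more missing labels. Compare its enrichment with the supplier's specification before buying, because unlabeled carryover can also dilute a good ingredient.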